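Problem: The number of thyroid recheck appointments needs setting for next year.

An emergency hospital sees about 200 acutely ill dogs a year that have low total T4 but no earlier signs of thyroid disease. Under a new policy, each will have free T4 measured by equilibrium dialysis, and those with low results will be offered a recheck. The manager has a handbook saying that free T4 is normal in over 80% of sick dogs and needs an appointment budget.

A quick budget of 40 appointments could cover only a third of the demand.

Cause: The handbook includes dogs with normal total T4, which rarely have low free T4. Among euthyroid dogs with low total T4, the share testing normal may be as little as about 40% or more than 95%. Evidence is sparse and conflicting, and the reason is unsettled. Even identical sera can be classified very differently under different measurement conditions.

Remedy:

1. Check your laboratory's rate in similarly ill euthyroid dogs with low total T4, using its current kit and reference interval.
2. If it has only overall figures, estimate the normal share as p = 1 − f/t, where f and t are the fractions with low free and low total T4. This assumes that low free T4 always accompanies low total T4 and that high results are rare.
3. Budget 200 × (1 − p) appointments. Without local figures, allow for anything from a handful to about 120.
4. Book rechecks after recovery, two to four weeks after discharge. Low admission results alone do not justify diagnosing hypothyroidism.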